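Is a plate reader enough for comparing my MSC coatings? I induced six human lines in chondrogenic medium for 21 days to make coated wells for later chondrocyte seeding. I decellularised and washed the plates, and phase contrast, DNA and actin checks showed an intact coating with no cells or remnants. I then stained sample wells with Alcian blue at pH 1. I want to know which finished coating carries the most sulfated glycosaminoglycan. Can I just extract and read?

Extracted Alcian blue reports everything that held dye in the well, wherever it sat. That causes trouble with intact MSC monolayers, where a line with blue cell interiors can match one that deposits plenty of matrix. With those plates you have to locate the stain first and credit only what lies outside the cells.

You removed the cells before staining and checked that they were gone. The dye is therefore bound to the coating, which is exactly what you want to measure, so go ahead with the plate reader.

Rinse all wells identically, extract for the same time in equal volumes of 6 M guanidine hydrochloride, and read at about 620 nm. Subtract a blank from empty wells taken through the same staining, and make sure the readings are in the linear range. Compare replicate means per well, since you care about the amount on each surface, and treat differences within the scatter as ties. Report the result as relative sulfated glycosaminoglycan remaining after decellularisation.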